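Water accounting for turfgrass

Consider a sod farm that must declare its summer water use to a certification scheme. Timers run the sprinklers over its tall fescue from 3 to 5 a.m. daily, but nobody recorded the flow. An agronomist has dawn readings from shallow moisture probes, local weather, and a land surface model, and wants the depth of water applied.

Apply every simulated amount during the timers' actual hours. Modeled soil can stay wetter under pulses than under an equal steady supply, even averaged over the day. Since 0.01 cm³/cm³ can be worth 20% or more of the estimate, a steady-supply fit may overstate use by about half while following weekly changes closely.

First check probe–model offsets on similar unwatered grass, without rescaling readings to an unirrigated simulation. For each 16–24-day window, run about 100 amounts spread evenly around a plausible value. Weight each by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the standard deviation of observation error. Normalize, take the weighted mean water input, subtract rain, and resample the states before continuing.

The effect has not appeared consistently elsewhere, so measure it for this turf. Simulate equal totals as pulses and as steady input, then vary the total to get S = Δmoisture/Δirrigation. The dawn moisture gap divided by S approximates the error. Finally, confirm that the procedure recovers a known synthetic seasonal total.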